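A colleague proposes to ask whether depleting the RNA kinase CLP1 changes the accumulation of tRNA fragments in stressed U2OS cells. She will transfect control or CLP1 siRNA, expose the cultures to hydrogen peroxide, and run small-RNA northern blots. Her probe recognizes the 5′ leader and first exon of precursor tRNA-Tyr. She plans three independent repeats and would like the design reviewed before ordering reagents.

Peroxide would be a poor default if she were measuring halves of mature tRNAs. Given alone to U2OS cells, it generates few if any, whereas 100 µM menadione for two hours gives cleavage that N-acetylcysteine can block. Experience with that contrast is uneven across laboratories, so a project on mature halves should start by comparing stressors side by side.

Her probe, however, targets precursor tRNA-Tyr. Fragments of this precursor accumulate in peroxide-treated U2OS cells even when mature halves do not. The treatment therefore suits the measurement, and there is no reason to change it.

The usual controls are sufficient. She should confirm CLP1 depletion, include untreated cultures for both siRNAs, and monitor viability. A size ladder will distinguish fragments from intact precursor, and a loading control such as U6 will let her compare the peroxide-induced increase between control and depleted cells.

She should order the reagents and run the experiment with peroxide as proposed.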